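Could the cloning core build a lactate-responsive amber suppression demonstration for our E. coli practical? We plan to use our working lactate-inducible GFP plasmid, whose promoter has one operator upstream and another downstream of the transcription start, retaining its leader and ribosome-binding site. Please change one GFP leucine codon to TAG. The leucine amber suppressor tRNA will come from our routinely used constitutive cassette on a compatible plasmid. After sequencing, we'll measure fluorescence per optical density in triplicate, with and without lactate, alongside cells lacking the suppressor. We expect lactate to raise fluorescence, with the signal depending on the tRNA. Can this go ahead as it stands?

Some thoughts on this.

The first issue is whether the edit could disturb lactate regulation. An operator downstream of the transcription start would matter if this promoter had to drive the tRNA, because added sequence could affect its processing. Here the promoter still drives the same messenger, with both operators, the leader and the ribosome-binding site intact, while the tRNA comes from an established cassette. Induction should therefore carry over.

Next, fluorescence might appear without suppression. Natural readthrough of TAG is usually weak, and GFP truncated within its barrel does not fluoresce. A stop at the extreme end of the protein, or a host with its own amber suppressor, could give background, but the cells lacking the suppressor plasmid would reveal either. Lactate might also raise the reading by supporting growth, although dividing by optical density largely handles that, and the parent reporter already works.

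Conversely, suppression might occur without a visible signal. The tRNA inserts leucine where leucine originally stood, so the completed protein is the original GFP and should fold normally. Competition with release factor 1 will probably lower the brightness, but a routinely used leucine suppressor should leave ample signal from a single stop. Catabolite repression and poor aeration are no greater threats than they are with the working plasmid under the same conditions, and the two plasmids are compatible.

The construction can go ahead as it stands. Lactate will very likely raise fluorescence in a tRNA-dependent manner, and the planned sequencing and comparisons are sufficient to demonstrate it.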